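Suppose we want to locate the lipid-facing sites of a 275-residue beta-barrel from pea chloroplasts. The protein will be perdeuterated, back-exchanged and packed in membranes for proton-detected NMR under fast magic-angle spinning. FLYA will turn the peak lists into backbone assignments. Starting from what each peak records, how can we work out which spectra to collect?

Each peak ties an amide to nearby nuclei. The six standard 3D spectra supply its own and the preceding residue's CA, CB and CO shifts, so matching shifts links neighbors.

(H)COCANH with (H)(CO)CACONH adds joint CO/CA matching. Alternatively, (H)N(CO)(CA)NH with (H)N(CA)(CO)NH adds neighboring nitrogens.

The yields are empirical and may differ here. With N residues, six spectra can give just N/4 confident assignments despite sharp lines, or about 70. Either pair suggests 2 × N/4, about 140, and further spectra only another 0.05N to 0.10N. Therefore schedule the six plus one complete pair.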